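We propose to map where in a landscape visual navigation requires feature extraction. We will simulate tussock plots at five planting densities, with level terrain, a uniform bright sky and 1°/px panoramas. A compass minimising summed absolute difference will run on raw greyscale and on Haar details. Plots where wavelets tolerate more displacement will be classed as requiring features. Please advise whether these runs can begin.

The classification rests on a gap between two methods that differ in two respects. One extracts features and also suppresses blank background, while the other does neither. Such a gap can reflect how badly the background hampers the simpler method, even where features add nothing.

Here the bright sky hampers raw greyscale, probably by making the shifting silhouettes of close tussocks dominate the score. The map is thus liable to mark too many plots as requiring features. Since planting density alters how much sky is visible, it might also show a spurious trend. At the proposed resolution, pixels can go from roughly the worst encoding to better than wavelets once the sky is zeroed.

Please amend the design before running it. At each density, set renderer-masked sky to zero in stored and current views, preserve the remaining intensities, and check that contrast with the terrain drops. Keep raw greyscale as a secondary result. Add 0.5°/px, where fine detail from distant plants gives wavelets their best chance. Define tolerance as the displacement at which 10% of locations exceed 22.5° of error, and class a plot as benefiting from features only when wavelets surpass the sky-adjusted pixels.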